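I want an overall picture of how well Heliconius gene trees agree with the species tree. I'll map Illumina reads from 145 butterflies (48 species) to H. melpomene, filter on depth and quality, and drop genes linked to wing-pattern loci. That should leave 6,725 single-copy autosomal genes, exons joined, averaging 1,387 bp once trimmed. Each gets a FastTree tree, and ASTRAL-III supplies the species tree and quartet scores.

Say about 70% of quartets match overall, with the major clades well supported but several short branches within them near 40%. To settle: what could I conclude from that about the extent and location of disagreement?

I'll start with what the two numbers count. The overall score is the fraction of gene-tree quartets that match the species tree, while a branch score compares the three possible arrangements around one branch. Random resolution gives about 33%, so 40% is a slim preference. The overall 70% includes many easy quartets spanning long branches, and it doesn't mean that 70% of genes recover the whole tree.

My main question is how much disagreement comes from estimating the trees. With 1,387 bp and divergences of roughly a few percent, a gene should carry dozens of differences between major clades, but perhaps only one or none along a very short branch. FastTree error could therefore contribute appreciably to scores near 40%, and joining exons can blend different histories. That limits how much I can attribute to biology. It is unlikely to misplace the disagreement, though, because short branches are also where lineages most often fail to sort, and the scores still describe the estimated trees correctly.

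I also wonder about mapping everything to H. melpomene, since distant species will lose more reads. To change the broad picture, this would have to regroup species consistently across a large share of genes. Conserved, single-copy exons filtered for depth and quality should mostly suffer some missing data, so I don't expect that.

I would conclude that the gene trees broadly agree on the major clades, with substantial disagreement, about 30% of quartets overall, that is most severe at the short branches within those clades. Around those branches, about 60% of quartets favour one of the two alternatives, although with 6,725 genes the leading arrangement can still be well supported. This pattern exists outside the wing-pattern regions and sex chromosomes. It gives the overall picture you want, without dividing the disagreement among incomplete lineage sorting, introgression and estimation error.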